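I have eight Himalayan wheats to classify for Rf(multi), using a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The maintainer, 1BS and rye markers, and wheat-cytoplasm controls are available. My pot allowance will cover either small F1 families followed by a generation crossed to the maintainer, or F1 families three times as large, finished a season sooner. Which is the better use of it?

The choice is between observing a gene in new genetic company and observing it more often in the same company. Repetition reduces chance error, but if something about a genotype consistently keeps a trait from appearing, every replicate will give the same misleading answer.

F1 sibs from inbred parents are essentially identical. Tripling them could give me a very precise zero, and tempt me to declare a nonrestoring allele when I had only shown that one hybrid is sterile. Fertile wheat-cytoplasm controls wouldn't help, since they don't single out 1BS.

I couldn't have deduced that one more cross would change much, but in this system it can. Certain wheats whose F1s set almost nothing give about 2 seeds per spikelet in the first backcross, with one copy of 1BS in both generations. The evidence is sparse and the cause unknown, yet it means that F1 sterility can't establish a weak or absent restorer.

I'll take the smaller families and the extra generation. Sterile F1s will serve as females for the maintainer. Sowing about twenty seeds per family should give around ten 1B + 1RS.1BL plants, which I'll identify with the markers, bag and score individually. The benchmark will be a known single-dose restorer, since one copy gives only about two thirds of full seed set. Any family that is still sterile will remain provisional, pending further backcrosses and a second tester.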